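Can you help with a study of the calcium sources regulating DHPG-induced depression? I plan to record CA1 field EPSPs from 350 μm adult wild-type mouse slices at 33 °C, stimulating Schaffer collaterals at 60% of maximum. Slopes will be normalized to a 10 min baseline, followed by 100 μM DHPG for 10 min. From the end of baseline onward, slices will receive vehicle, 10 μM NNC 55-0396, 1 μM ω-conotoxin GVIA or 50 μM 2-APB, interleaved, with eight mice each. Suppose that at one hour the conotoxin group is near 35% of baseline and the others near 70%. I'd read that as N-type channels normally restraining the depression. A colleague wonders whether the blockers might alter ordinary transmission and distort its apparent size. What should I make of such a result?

The timing matters here, because your blockers arrive after the baseline has been recorded. Anything they do to ordinary transmission will be counted as part of the DHPG depression.

For conotoxin, that effect is large. N-type channels supply much of the calcium that triggers glutamate release at Schaffer collateral terminals, and 1 μM GVIA typically reduces the field EPSP by roughly half. The block is essentially irreversible over an hour, so washing it out would not help. To explain your entire result, it would need only to halve transmission: 50% remaining, multiplied by the usual 70% after DHPG, gives 35%. The two effects need not multiply exactly, but the expected direct block is enough to account for the whole difference.

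The other blockers are less worrying on this score. T-type channels, the target of NNC 55-0396, contribute little to evoked release here. Although 2-APB also affects store-operated entry, TRP channels and gap junctions, it does not directly remove a major trigger for release. For either drug to match vehicle misleadingly, a basal effect would have to cancel a change in the depression, which is less likely than neither changing much.

Your colleague is therefore right about conotoxin. I would read 35% as approximately normal DHPG depression superimposed on presynaptic block, with no evidence that N-type channels restrain it. To test your idea, apply conotoxin first, let the response reach a stable plateau, and record a new baseline before adding DHPG, ideally adjusting the stimulus so that starting slopes are comparable. Also run each blocker without DHPG over the same time course. I would expect conotoxin alone to settle near half of the original baseline, and DHPG in pretreated slices to leave roughly 70% of the new one. A clearly deeper depression from that new baseline would be needed to support your interpretation.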